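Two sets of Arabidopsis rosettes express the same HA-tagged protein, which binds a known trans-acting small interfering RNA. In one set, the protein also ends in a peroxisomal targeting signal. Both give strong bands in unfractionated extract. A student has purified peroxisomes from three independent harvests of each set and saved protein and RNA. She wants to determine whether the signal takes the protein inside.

Most people would look for HA enrichment first. However, protein remaining equals protein imported minus protein lost, so even an antibody against the protein itself may find almost nothing despite efficient delivery. Stable RNA can stay behind and accumulate. It follows that she should test for cargo appearing reproducibly only in the targeted set's peroxisomes, given cargo in both extracts and comparable marker recovery. Detecting the scarce fusion calls for loading more peroxisomal protein than for the marker. Few fusions have been examined, so a loading series should set the amount.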